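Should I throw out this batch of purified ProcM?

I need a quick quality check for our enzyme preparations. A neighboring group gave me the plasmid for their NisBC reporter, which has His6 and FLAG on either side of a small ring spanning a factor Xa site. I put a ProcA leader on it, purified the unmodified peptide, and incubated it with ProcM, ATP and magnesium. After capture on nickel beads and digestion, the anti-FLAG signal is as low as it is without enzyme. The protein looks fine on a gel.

Calling the batch dead would confuse failure on this peptide with failure on every peptide. The tags belong to the substrate, and active ProcM may leave a core uncyclized when acidic, highly charged FLAG adjoins the ring. Neither the right leader nor success with NisBC rules that out, so a fresh preparation could look just as bad.

Keep the batch and remake the reporter with HA, which is more neutral, where FLAG is now. Incubate both peptides with the same enzyme, including enzyme-free reactions and variants with either ring residue changed to alanine. Split each bead sample between factor Xa and buffer, detect with the appropriate antibody, and calculate 100 × digested signal / buffer signal. If HA rises above its controls, use it for your quality check.

If it does not, try a natural ProcA substrate. Each dehydration removes 18 Da, but you need fragmentation to see cyclization, which changes no mass.

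This advice has only a slim basis in E. coli coexpression, so let the direct comparison tell you whether it holds in vitro.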